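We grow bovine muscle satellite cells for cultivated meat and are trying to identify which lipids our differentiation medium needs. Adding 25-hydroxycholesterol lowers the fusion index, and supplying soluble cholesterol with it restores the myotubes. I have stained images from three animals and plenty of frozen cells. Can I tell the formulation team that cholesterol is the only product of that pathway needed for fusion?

Hold that message until you know whether the pathway was still repressed in the rescued myotubes. In human T cells, soluble cholesterol can restore the SREBP-2 target genes that this oxysterol turns down. If your cells do likewise, they may have regained the pathway's other products too. The mechanism is unknown, so check in bovine muscle directly.

1. Divide each animal's cells among vehicle, oxysterol, cholesterol and combined treatment, using your usual formulation and timing.

2. Assay LDLR, HMGCS1, FDFT1 and DHCR7 with bovine primers. Take ΔCt as target minus reference Ct, and express 2^(−ΔCt) as a fraction of that animal's vehicle value.

3. Concentrate on the combined wells. Fusion despite low transcripts favours cholesterol as the missing product. Restored transcripts mean that supply, restarted synthesis or neutralised oxysterol could each explain it.

4. Test the pathway separately with atorvastatin, with and without 250 µM mevalonate. Titrate around 5 µM and watch viability, since these are T cell doses.

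If expression recovers, tell the team that cholesterol counteracts the inhibitor and that other products may still matter.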